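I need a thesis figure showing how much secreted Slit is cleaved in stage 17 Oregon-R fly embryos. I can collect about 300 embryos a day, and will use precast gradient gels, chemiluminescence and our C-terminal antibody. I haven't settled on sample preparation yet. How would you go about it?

You'll be comparing forms of a protein that may not leave the tissue equally readily, so the preparation can determine the answer. Should the C-terminal piece stay behind, you would underestimate cutting, and its absence alone would measure nothing.

Labs differ here, and we don't know why. The fragment may be clear at 80 kDa, or show at 40 kDa after collagenase. Check both sizes in an ordinary detergent lysate, and add an N-terminal antibody for the 150 kDa partner.

If neither C-terminal band shows, extract the pellet in hot SDS and test for matrix retention. Dissociate 75 embryos in 500 µL of M3 with about six loose Dounce strokes. Spin at 4,000 × g for five minutes, keeping the medium. Treat washed cells in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Respin, then blot medium, supernatant and pellet alongside a no-enzyme control.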